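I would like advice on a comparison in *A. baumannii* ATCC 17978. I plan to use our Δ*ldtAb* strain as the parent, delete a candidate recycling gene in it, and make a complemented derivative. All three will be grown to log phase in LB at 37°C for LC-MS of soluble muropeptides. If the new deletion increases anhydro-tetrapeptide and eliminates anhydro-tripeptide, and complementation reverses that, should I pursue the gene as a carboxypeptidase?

Soluble fragment profiles in this species respond to the wall's transpeptidase as well as to cytoplasmic trimming. Against wild type, losing either LdtAb or the carboxypeptidase ElsL raises anhydro-tetrapeptide and lowers anhydro-tripeptide. When either loss could distinguish a mutant from its parent, it takes UDP-MurNAc-tetrapeptide, and sometimes a wall profile, to choose between them.

All three of your strains already lack *ldtAb*, however, so losing that transpeptidase cannot explain a difference among them. The ordinary interpretation applies, and you need no extra work to exclude LdtAb. The outcome you describe also fits, since anhydro-tripeptide becomes undetectable when both enzymes are gone.

Grow and extract the strains together, normalize to cell density, and compare each derivative with the Δ*ldtAb* parent. Expect that parent to contain some anhydro-tetrapeptide already, and use it as your baseline.

If the deletion shifts the fragments and complementation restores them, then yes, pursue a carboxypeptidase. Delete *ampG* in the parent and mutant to see whether the effect requires import, and assay the purified protein on a tetrapeptide substrate.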